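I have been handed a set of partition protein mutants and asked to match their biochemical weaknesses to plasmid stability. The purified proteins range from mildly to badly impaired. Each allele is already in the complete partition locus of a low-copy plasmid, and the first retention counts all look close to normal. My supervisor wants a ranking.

These genes sit beside their centromere, which could hide large defects even with constitutive expression. I'll also supply each operon from a compatible low-copy vector to a centromere-only plasmid without killing genes. Once expression lets wild type stabilize it fully, I'll select only for the supplier and compare loss, L = 1 − (Fₙ/F₀)^(1/n), where F is the retaining fraction and n counts generations. Empty vector gives the ceiling. Differences could reach hundreds of times, though the evidence is limited to mini-F. I'll report both layouts, one for natural tolerance and one for ranking.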